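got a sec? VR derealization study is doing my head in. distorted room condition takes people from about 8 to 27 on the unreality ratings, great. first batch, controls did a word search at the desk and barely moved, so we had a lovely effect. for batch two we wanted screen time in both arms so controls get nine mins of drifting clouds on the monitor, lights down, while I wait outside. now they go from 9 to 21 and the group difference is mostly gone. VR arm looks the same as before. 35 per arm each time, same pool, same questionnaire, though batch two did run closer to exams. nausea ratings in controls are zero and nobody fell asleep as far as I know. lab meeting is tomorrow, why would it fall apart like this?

Your new control is probably a derealization induction in its own right. Passively watching even a neutral nature video alone in dim light can raise unreality, mainly in people with average or high trait dissociation. Nine minutes of something slow and featureless is close to the staring procedures people use to induce dissociation deliberately. The VR arm hasn't changed, so that effect looks intact.

In order of likelihood, I'd consider these:

1. The clouds, darkness and solitude produce real unreality, though it's unclear which ingredient matters most. Keep the screen time but give people something to do, such as an easy on-screen word search or a factual article to read, with the lights on and you in the same place for both arms. Score any absorption items separately, since even reading can raise those.
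2. The questionnaire is picking up drowsiness or boredom, which doesn't require anyone to fall asleep. Check tonight whether controls rose mainly on foggy or spaced-out items, or also on the world seeming unreal. If it's the former, add a sleepiness rating and specify the core derealization items as your outcome next time.
3. Being left in the dark between two unreality questionnaires suggests that something ought to happen. Use the same neutral script in both arms and ask afterwards what they expected.

Exams are an unlikely explanation, since baseline barely differs and the VR response is the same.

The quickest test is to randomise about twelve people each to clouds as run, clouds with the lights on and you present, and an on-screen word search in that same lit setting. That should show a rise as large as twelve points, and roughly indicate whether the video or the setting is responsible. If even the word search now raises scores, look at the script and the timing in term.

For the real study, I'd use the same VR room undistorted, for the same duration, which isolates the distortion. Pilot it first, because VR alone can raise unreality, and keep the word search or reading as a third arm so you have a group that should stay near baseline. Measure trait dissociation on a separate day and check that your controls stay flat at the higher trait levels too.

Tomorrow, show before and after scores for all four groups without pooling the controls. You've replicated the VR response, and the smaller gap probably reflects comparing two inductions, one of them cheap and free of nausea.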